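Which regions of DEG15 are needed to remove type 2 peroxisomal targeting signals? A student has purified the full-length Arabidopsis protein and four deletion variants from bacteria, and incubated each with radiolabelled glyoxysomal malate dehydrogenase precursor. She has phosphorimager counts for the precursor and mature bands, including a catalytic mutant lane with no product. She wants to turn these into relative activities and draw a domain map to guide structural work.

Begin with how the mature band arises. Let s be the rate constant for specific processing and g that for general proteolysis at the same junction. In a simple first-order model, the fraction converted at time t is

f = 1 − exp[−(s + g)t], so that −ln(1 − f)/t = s + g.

The counts therefore reveal only a sum. Malate dehydrogenase has an unusually vulnerable junction, which even unrelated proteases can cut correctly, so g may explain the whole band. The catalytic mutant abolishes both terms and cannot separate them. Her map could thus describe general proteolysis alone.

To isolate s, she needs substrates for which g yields little mature product. Thiolase and glyoxysomal citrate synthase precursors serve this purpose, and the procedure follows.

1. Translate both with radiolabel and centrifuge for 20 minutes at 50,000 × g.
2. Add 10 µL of substrate to 10 µL of newly purified enzyme that looks intact on a gel.
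3. Hold at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA.
4. Include buffer, catalytic mutant and mature markers. These conditions remain unproven, so check them with plant-derived dimer if possible.
5. Detect general activity separately with 0.13% β-casein at 30°C after 0, 4 and 24 hours.
6. Compare deletions only if full-length enzyme gives discrete mature products from both precursors and the negative controls give none.

Otherwise the ratio s(variant)/s(full-length) has no measurable denominator. This may well happen with bacterial enzyme, even given calcium and calmodulin, although the evidence covers just one expression system.

She should then build the map by expressing each construct, peroxisomal targeting signal retained, in deg15 knockout plants and immunoblotting for precursor and mature thiolase and malate dehydrogenase. In plants, both depend on DEG15. A region counts as required only if full-length protein restores processing while the deletion variant accumulates as protein yet fails.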